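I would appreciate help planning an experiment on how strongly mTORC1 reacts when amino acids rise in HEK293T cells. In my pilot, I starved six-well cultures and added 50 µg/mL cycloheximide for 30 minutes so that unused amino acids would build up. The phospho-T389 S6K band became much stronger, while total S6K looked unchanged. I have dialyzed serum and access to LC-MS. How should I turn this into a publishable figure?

The most important change is to deliver the amino acids yourself. Cycloheximide also cuts off production of NPRL2, part of the GATOR1 complex that suppresses mTORC1 in starved cells. With a half-life of around 15 minutes, about three quarters would be gone by your harvest, which could strengthen your band independently of amino acids. That half-life rests on tagged, overexpressed protein in one cell line, and the loss has not been shown to cause activation, so your actual bias is unknown.

Build the main figure this way:

1. Incubate the cells for 50 minutes in amino acid-free medium with your dialyzed serum.
2. Restore normal medium concentrations with a warm, pH-neutral amino acid mixture that contains glutamine. Leave glucose and serum unchanged, and give control wells a mock addition.
3. Lyse both groups 10 minutes later and compare their ratios of phospho-T389 to total S6K.

If you also need a cycloheximide panel, support it as follows:

1. Harvest drug and vehicle wells at 0, 5, 10, 15 and 30 minutes.
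2. Blot for NPRL2 and S6K phosphorylation, and measure intracellular amino acids by LC-MS. Native NPRL2 is difficult to detect, so confirm the band against depleted cells or tag the endogenous gene. Its partner NPRL3 is stable and cannot stand in for it.
3. Regress the natural logarithm of loading-normalized NPRL2 on time, and calculate half-life = −0.693/slope.
4. Look for an interval when amino acids and phosphorylation are up but NPRL2 has not yet dropped. If there is none, describe the panel only as a response to blocked translation. If there is one, acknowledge that other unstable inhibitors, such as REDD1, could still contribute.

Extra drugs will not settle the matter. Rapamycin removes the signal under either explanation, and another translation inhibitor repeats the problem. Proteasome inhibitors raise NPRL2, but they also move it into the nucleus and curb amino acid recycling.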